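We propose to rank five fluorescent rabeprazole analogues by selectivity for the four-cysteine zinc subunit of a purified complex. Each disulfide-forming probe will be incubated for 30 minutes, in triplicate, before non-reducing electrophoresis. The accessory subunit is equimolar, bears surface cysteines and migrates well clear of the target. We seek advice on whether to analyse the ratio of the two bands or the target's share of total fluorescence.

Both statistics treat the place where signal is collected as the place where it arose. If it can pass between neighbours in the meantime, the source is undercounted and the recipient gains undeserved credit. Single-cell secretion assays suffer from this when antibody from one cell lands on another's capture particle, and washing afterwards cannot correct it.

In this proposal the zinc site is the donor, and the accessory subunit's thiols are the recipients. They can strip the disulfide-linked probe or retain it, depressing either score. An analogue that reacts exclusively at zinc but exchanges readily could be discarded as unselective.

Please revise the reaction before choosing the statistic. N-ethylmaleimide should be present throughout, since it caps free thiols while largely leaving zinc-bound cysteines able to capture probe. Pilot 0, 1, 10 and 50 mM with a ten-minute pretreatment, and adopt the lowest giving a sharp, selective band. Label at 1 µM for 2.5 minutes, then add sample buffer immediately. Capping also hides any direct reaction with free cysteines, so neither ratio will measure overall selectivity. Compare target-band intensities under these capped, brief conditions, correct them for protein loading and each analogue's brightness, and report them as relative zinc-site labelling.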